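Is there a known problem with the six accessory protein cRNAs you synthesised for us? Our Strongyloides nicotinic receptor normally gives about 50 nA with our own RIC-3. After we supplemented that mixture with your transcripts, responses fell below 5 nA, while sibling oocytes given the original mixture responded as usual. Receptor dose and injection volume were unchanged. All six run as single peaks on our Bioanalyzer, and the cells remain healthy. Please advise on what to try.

The likeliest explanation is that adding all six together is suppressing expression, through competition for translation or interference with receptor assembly. Even helpers that work individually can shrink the current when pooled, so some of the six may still be useful. I can't check lot records or reports from other users here, so I can't confirm whether there is a known problem. Your traces argue against degradation, although they don't establish capping or sequence identity.

I would inject these groups into one batch, with 12 to 15 oocytes each, keeping receptor, RIC-3 and volume constant:

1. Use the original mixture as your reference.
2. Add each transcript singly, separating even supposed partners such as NRA-2 and NRA-4.
3. Add all six at the dose that failed.
4. Add all six at one tenth of that dose.
5. Add an unrelated cRNA, such as GFP, matching the total mass of the six.
6. Add an equivalent volume of their storage buffer alone, unless it is water.

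Record on your usual day and again two days later, since expression may just be delayed. The results should separate these causes:

1. If GFP also suppresses the current, RNA load is the problem. Keep each accessory at about a fifth to a tenth of the receptor mass, and the total below roughly 50 ng.
2. If the six suppress it but GFP doesn't, omit any that inhibit singly. If none does, suspect the combination. Check whether the set includes another RIC-3, because excess RIC-3 can reduce currents.
3. If the buffer inhibits, or every transcript does so individually, suspect carryover from synthesis or formulation. Precipitate with lithium chloride, wash with 70% ethanol and redissolve in RNase-free water.

Also try a higher agonist concentration, since accessory proteins can alter sensitivity. If the results implicate the preparations, send technical support the lot numbers and your comparison, and request the sequence, capping and poly(A) records.

Meanwhile, your original mixture remains usable. For larger currents, build up from it one helper at a time, keeping a combination only if it beats the best single addition. For a homomeric receptor, start with NRA-2, NRA-4 or EMC-6 if they are among the six. For a heteromeric levamisole receptor, keep UNC-50 and UNC-74 together with RIC-3. The best choice for Strongyloides is uncertain, so confirm any gain in a second batch.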